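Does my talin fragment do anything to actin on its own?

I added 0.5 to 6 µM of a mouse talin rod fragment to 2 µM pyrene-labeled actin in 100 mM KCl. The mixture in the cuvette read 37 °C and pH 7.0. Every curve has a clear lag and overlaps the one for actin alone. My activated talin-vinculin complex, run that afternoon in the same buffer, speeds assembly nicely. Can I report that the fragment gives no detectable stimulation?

Actin assembly curves depend jointly on salt, temperature and pH. Salt weakens electrostatic binding, while warmth and lower pH favor assembly, so a mammalian protein can look falsely inactive when cellular salt is added to a cool, alkaline buffer. Your cuvette was already at 37 °C and pH 7.0, and your complex shows that stimulation is detectable there, so yes, go ahead. Divide each maximum slope by that of actin alone, plot the ratios with their replicate spread, and report no detectable stimulation up to 6 µM under those conditions.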